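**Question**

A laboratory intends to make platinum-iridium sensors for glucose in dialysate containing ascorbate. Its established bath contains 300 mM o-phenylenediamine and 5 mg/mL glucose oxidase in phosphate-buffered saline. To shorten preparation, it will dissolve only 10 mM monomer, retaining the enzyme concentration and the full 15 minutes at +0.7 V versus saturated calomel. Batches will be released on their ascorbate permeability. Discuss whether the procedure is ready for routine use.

**Model answer**

The obvious fear is a leaky film, but this polymer seals itself even from a few millimolar monomer, so 10 mM for the full 15 minutes is ample.

The real weakness is that a process with two functions is being altered, and only one will be inspected. A coating that both excludes interferents and immobilises a catalyst can keep the first function while losing the second, since covering a surface does not require incorporating anything. Nor must the composition of the deposit follow that of the solution.

Here permeability reports only on exclusion, and the oxidase goes unexamined. Batches could be released with the usual ascorbate leakage and a much smaller glucose signal, so that ascorbate inflates the readings far more than before.

The procedure is therefore not ready. Although this dilution raises the enzyme-to-monomer ratio thirtyfold, it can lower glucose sensitivity about fiftyfold. Concentrated monomer may entrap more enzyme as polymer precipitates, but that is only a hypothesis. Results elsewhere are mixed, and the minimum adequate concentration is unknown.

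The laboratory should retain 300 mM as its control and dilute in steps, calibrating several electrodes with glucose at each. Release should depend on the ratio of ascorbate current to glucose current at dialysate concentrations. Any economy should be sought first in the enzyme, since at 300 mM monomer, 1 mg/mL can match 5 mg/mL.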